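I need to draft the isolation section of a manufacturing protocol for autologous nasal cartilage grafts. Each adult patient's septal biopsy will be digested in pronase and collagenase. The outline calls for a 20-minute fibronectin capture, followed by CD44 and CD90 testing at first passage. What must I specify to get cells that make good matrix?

High marker readings arise as septal cells are cultured, with or without capture, so they cannot certify enrichment. The capture itself keeps around half the digest, with no detectable benefit to short-term growth or glycosaminoglycan content in unsupplemented alginate.

Laboratories disagree on its value, and its effect with growth factors remains open. During development I will therefore take each donor's attached, unattached and unsorted cells through our process, comparing graft matrix and collagen I and II. My draft will specify unsorted digest, adding capture only if it produces better grafts.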